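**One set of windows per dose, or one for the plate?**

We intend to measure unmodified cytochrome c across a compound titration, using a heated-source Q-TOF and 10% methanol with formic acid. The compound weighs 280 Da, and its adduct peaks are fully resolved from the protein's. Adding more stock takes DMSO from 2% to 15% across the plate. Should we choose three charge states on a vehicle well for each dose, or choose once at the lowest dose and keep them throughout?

**Best answer**

Overlap with the adduct would be most people's concern, but your peaks are resolved.

The trouble is that the solvent changes in step with the dose. If solvent composition moves signal between channels, a fixed set of channels can trace a convincing response curve with no reaction at all. Your high-dose wells could shift below the selected charges, so you would overestimate protein consumption and potency.

Choose for each dose. Between roughly 5% and 15%, DMSO can lower the charge of acid-unfolded proteins, reaching a loss of about two or three, even though its low volatility suggests supercharging. Compaction is the probable reason. The effect isn't consistent across laboratories, so your vehicle series should be the test.

At each DMSO level, record the complete envelope with the final source settings and select the three neighbouring states with the highest total. Express each sample relative to its own vehicle in those same windows. Flush between runs, because DMSO lingers in tubing, and finish with a DMSO-free control to check for carryover.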